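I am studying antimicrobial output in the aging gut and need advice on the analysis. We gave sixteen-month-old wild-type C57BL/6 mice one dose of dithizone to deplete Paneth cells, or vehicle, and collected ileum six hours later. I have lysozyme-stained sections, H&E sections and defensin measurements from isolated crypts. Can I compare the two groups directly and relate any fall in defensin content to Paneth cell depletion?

Yes, the direct comparison is appropriate. Old age complicates Paneth depletion when it comes from lifelong deletion of Atoh1 with Defa4-Cre, because that cross can go on to lose other small intestinal secretory lineages while sparing the colon. Your animals are wild type and were treated for six hours. They carry no deletion whose effects could have broadened over the preceding months.

Start by counting lysozyme-positive cells in well-oriented crypts on coded slides, sampling the same ileal position in every mouse. Use the H&E sections to confirm the loss of granulated cells and to look for general mucosal injury, as you would after any chemical treatment.

Next, express defensin content per crypt, checking that readings fall within the assay's standard range. Average replicates within each animal and compare dithizone with vehicle using Welch's t-test, on log values if the spread grows with the mean. Report the effect with a confidence interval, and plot defensin content against Paneth counts. If both fall and the mucosa is otherwise intact, your proposed reading is reasonable.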